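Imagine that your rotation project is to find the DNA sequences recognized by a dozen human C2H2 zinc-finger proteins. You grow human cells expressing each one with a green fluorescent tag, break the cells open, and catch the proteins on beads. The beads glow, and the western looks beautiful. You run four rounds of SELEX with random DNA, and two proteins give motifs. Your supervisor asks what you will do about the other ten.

Motifs emerge only when the captured fingers hold some sequences more tightly than others. Your glow and your band show that protein is present, and even a human host cannot promise that it works. So remake those ten in wheat germ extract, and start there next time. As a rough guide, expect half of new zinc-finger proteins to succeed in wheat germ, a sixth in human lysate and a tenth in bacterial translation. The reason is still unclear. Judge each preparation by whether it reproducibly enriches a motif, and keep lysate as your fallback.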